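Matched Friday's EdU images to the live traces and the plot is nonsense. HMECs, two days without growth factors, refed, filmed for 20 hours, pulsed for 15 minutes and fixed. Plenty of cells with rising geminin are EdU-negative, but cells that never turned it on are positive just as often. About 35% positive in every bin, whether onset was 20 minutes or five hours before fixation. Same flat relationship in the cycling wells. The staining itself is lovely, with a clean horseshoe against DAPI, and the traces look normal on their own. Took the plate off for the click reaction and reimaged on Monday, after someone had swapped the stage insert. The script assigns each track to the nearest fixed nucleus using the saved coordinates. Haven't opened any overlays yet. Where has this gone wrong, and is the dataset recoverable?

Almost certainly the tracks are matched to the wrong nuclei, and the dataset should be recoverable. Remounting the plate on a different insert shifted the coordinates, and the script accepted whichever nucleus was nearest. Random pairing gives every bin the overall EdU-positive fraction, which explains your flat 35% and the same failure in the cycling wells.

Keep the plate in PBS, sealed and dark at 4°C, and work through this:

1. Overlay the last live nuclear frame on Monday's DAPI for several widely separated fields. Look for the same constellations of nuclei, displaced. Even a shift of one cell spacing is enough to scramble the matches.
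2. Register the images by phase cross-correlation, using nuclear masks if the channels look very different. Do this per field, since slight plate rotation produces different offsets across the plate. Add rotation if the corners still disagree.
3. Transform the final-frame track positions and rematch. Accept only mutual nearest neighbours within about 5 to 10 µm, and drop ambiguous pairs, lost cells and tracks that ended early.
4. Check the cycling wells first. Cells that never turned geminin on should be nearly all EdU-negative, and those two to five hours past onset mostly positive. The 20-minute bin may be mixed, and cells long past onset may be negative because they have reached G2. After starvation, detectable EdU can lag geminin onset by about an hour, so the earliest refed bins may be negative even when correctly matched. Your HMECs may differ, so read any lag from the rematched plot and add it when timing S entry in those wells.

If you find no shared pattern, check well names, field order and plate orientation. The offset may also exceed a whole field, in which case refit the original insert or tile a 3 by 3 area around each position, then locate the last live frame within the mosaic. If the overlays already line up, look for swapped x and y, different binning or mismatched cell IDs in the script.

For future runs, fix immediately after the last frame and make registration a standard step. Saving an image of a scratch on the plate also gives you a landmark for resetting the stage.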